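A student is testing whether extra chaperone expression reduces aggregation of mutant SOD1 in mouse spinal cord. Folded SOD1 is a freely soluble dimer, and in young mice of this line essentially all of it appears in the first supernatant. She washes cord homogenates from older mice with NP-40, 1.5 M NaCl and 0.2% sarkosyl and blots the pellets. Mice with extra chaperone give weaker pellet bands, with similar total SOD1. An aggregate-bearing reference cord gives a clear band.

Question 1. When can a weaker pellet band mislead, and does that apply here?

It can mislead when the normal protein binds a large assembly, such as F-actin, that survives mild washing. The pellet may then hold mostly functional protein, and loss of that pool can hide a rise in aggregates. Such a target needs harsher washes, shown to remove the partner and keep a known aggregate. Here, folded SOD1 is freely soluble and leaves in the first supernatant. There is no substantial normal insoluble pool to lose, so the usual interpretation holds.

Question 2. How should she complete the measurement?

She should keep her existing preparation and proceed as follows.

1. She starts with equal amounts of protein from each cord and reserves some total homogenate.
2. She applies identical cold washes and spins to all samples, processing the groups together and keeping each pellet.
3. She includes young cord as a negative control and the reference cord as a positive control.
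4. She dissolves the final pellets in equal volumes of denaturing buffer.
5. She blots pellets and totals under coded labels, keeping signals within the linear range.
6. She divides pellet signal by total signal, correcting for the share of each sample loaded, and compares groups with the mouse as the unit of analysis.

Adding a harsher preparation would offer little here and could wash away real aggregates that she wants to count.

Question 3. What may she conclude if the decrease holds across animals?

She may report that mice with extra chaperone have less detergent-insoluble SOD1, and read this as reduced aggregation. Similar totals argue against lower expression as the explanation. The reference cord shows that aggregates are recovered, and the young cords show that normal SOD1 contributes little to the pellet. As with any pelleting assay, her conclusion does not cover small oligomers that stay in solution.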